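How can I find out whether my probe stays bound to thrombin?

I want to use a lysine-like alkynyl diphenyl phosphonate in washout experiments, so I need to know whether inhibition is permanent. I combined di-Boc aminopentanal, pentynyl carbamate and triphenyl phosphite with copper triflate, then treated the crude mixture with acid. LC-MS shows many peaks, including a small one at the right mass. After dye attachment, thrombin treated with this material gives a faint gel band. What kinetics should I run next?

Best answer: Get pure probe first, because kinetics on that mixture cannot be assigned to one compound at a known concentration. Your aldehyde is the likely bottleneck. Two Boc groups still leave this condensation at 5% or less, possibly because the Lewis acid removes one and allows cyclisation.

Remake it from 5-azidopentanal, which should give roughly 60–70%, although examples are few and you should try a small batch. Use a shield, never distil the azide, and ensure it is free of inorganic azide. Stir it with your carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane for 16 hours at room temperature, excluding reductants. Reduce with polymer-supported triphenylphosphine in THF for about 72 hours, with water for hydrolysis. Filter, purify, and verify the product by infrared, NMR and mass spectrometry.

Then record progress curves and do a jump dilution: preincubate thrombin with probe, dilute heavily into substrate, and watch for returning activity. Recovery indicates reversible binding. Include an inhibitor-pretreated gel control, but remember that some related phosphonates give bands despite inhibiting reversibly.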